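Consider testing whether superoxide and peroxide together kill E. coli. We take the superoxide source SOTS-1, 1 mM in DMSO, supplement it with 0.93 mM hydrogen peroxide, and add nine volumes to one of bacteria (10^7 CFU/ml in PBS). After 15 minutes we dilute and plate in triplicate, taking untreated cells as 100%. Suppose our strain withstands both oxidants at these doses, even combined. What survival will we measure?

Let's follow a bacterium through the mixing step. It starts in PBS, then receives nine volumes of a solution made up in DMSO. It now sits in about 0.9 mM SOTS-1, 0.84 mM peroxide and roughly 90% DMSO by volume, which is over 12 molar.

Within seconds, water rushes out, solvent floods in, and the mixture warms as DMSO and water combine. Over the next 15 minutes, its membranes are disrupted and its proteins begin to unfold. Dilution for plating then delivers a second osmotic shock. Could it tolerate this? E. coli survives brief exposure to around 10% DMSO well, but we are at nine times that, and resistance to oxidants offers little protection. Our untreated cells experience none of it, so all the solvent killing gets credited to the treatment.

We also aren't delivering the intended oxidant challenge. SOTS-1 releases superoxide slowly, so only a fraction decomposes in 15 minutes, and DMSO scavenges the hydroxyl radicals that might mediate combined killing. That could hide a real oxidant effect, but it won't rescue the cells from the solvent.

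So we should measure survival near zero, quite possibly with no colonies, even though the strain withstands both oxidants. To test the actual question, we need a concentrated SOTS-1 stock diluted into aqueous buffer, leaving about 1% DMSO or less if solubility allows. We then compare each oxidant alone and both together against a matched solvent control. Running 90% DMSO alone would confirm the artefact in the present design.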